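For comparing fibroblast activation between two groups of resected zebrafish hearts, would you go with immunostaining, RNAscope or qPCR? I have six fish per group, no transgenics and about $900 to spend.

I'd go with RNAscope for postnb if a neighbouring lab can share reagents and you only need probes. Starting from scratch would probably exceed $900, so otherwise use qPCR. The usual immunostain, α-SMA (Acta2), can mislead here: fibroblasts in resected zebrafish hearts induce postnb and fn1a/b with little or no acta2, and interstitial α-SMA-positive cells need not be fibroblasts.

Activation is concentrated in the wound and nearby epicardium, so it helps to see where the signal is, and sections let you try several markers on each of your twelve hearts. Pair postnb with tcf21 to identify fibroblasts and epicardium, plus DAPI. col1a2 is less specific because endocardium also expresses it. Get a probe quote first, and allow roughly $60 for MF20 from DSHB to outline the wound and up to $300 for secondaries and slides.

If you have one time point, take seven days after resection. Fix overnight in 4% PFA, cryoprotect overnight in 30% sucrose and cut at 10 µm. Optimise on spare sections with a positive control probe. Stain both groups together, include negative probe and no-primary controls because clot autofluoresces, and score three to five sections per heart blind. Measure both the abundance of tcf21-positive cells around the wound and their postnb signal. Each fish counts once, so six per group will only reveal large differences. Keep spare slides at −80 °C as a fallback.

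For qPCR, a panel of postnb, fn1a and fn1b with two stable reference genes fits your budget. It consumes the ventricle, dilutes the wound signal and cannot distinguish more fibroblasts from more active ones, so decide before collecting.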